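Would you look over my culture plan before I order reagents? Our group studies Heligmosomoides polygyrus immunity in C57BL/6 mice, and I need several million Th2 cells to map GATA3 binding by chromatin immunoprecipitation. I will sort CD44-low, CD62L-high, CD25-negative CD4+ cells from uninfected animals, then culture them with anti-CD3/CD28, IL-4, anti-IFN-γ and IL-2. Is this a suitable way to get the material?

Yes, standard polarization suits this job. It becomes a problem when someone starts with infection-primed CD4+ cells and wants ST2+, tissue-resident-like Th2 cells. There, anti-CD3/CD28 drives down their frequency and yield, and IL-2 plus IL-33 is the right culture. Your sort selects naive cells from uninfected animals. They hardly respond to IL-33, and they need receptor stimulation and IL-4 to become the GATA3+ cells you want.

Coat plates with anti-CD3 at 5 µg/mL and add soluble anti-CD28 at 2 µg/mL, along with your usual amounts of IL-4, anti-IFN-γ and IL-2. After three days, move the cells to uncoated wells and continue expanding them in IL-2 and IL-4, splitting as they become crowded.

Around day five, check viability and stain a sample for intracellular GATA3. Little or no ST2 is normal for these cells and does not signal failed differentiation. Once GATA3 is high and you have enough cells for both the immunoprecipitation and its controls, fix them and prepare chromatin. Order the reagents as planned.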